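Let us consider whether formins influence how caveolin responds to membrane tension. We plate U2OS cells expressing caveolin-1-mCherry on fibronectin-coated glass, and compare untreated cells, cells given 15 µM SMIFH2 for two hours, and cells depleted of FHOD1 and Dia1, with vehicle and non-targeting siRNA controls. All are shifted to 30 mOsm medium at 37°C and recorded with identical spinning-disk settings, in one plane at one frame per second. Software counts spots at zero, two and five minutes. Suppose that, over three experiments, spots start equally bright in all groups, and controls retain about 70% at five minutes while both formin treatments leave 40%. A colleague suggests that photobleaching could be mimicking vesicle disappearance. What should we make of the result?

I'll start with what bleaching could do. Three hundred exposures can certainly dim mCherry enough to push faint spots below a fixed threshold, so some of the controls' 30% loss might be optical. But every group has the same fluorophore, illumination and starting brightness, so each should lose about the same fraction that way. Even if bleaching caused all the control loss, the treated cells would retain only 40/70, or about 57%, of the expected spots. To explain that, bleaching would have to be substantially faster after both a drug and an unrelated siRNA treatment, and I see no good reason for that.

I also wonder about focus, since 30 mOsm medium swells cells and only one plane is recorded. Weakening actin might change swelling and carry more spots out of view. However, U2OS cells on fibronectin are flat and anchored, so a plane near the adherent surface should keep much the same population in view. A difference this large would probably require shape changes or detachment visible in the movies.

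SMIFH2 also inhibits myosins, which would bother me if it stood alone. Getting the same result by depleting FHOD1 and Dia1, against the appropriate controls, makes formins the simplest common explanation.

I would therefore accept that formin disruption increases the loss of caveolin-1 spots during hypo-osmotic shock, and that photobleaching is very unlikely to explain 40% versus 70%. The result fits formins helping caveolin structures withstand increased tension, although counts alone don't distinguish flattening from other routes of dispersal, or a direct role from altered cortical mechanics. An identically imaged isotonic series would show how much of the absolute loss is due to bleaching, but the comparison between groups stands.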